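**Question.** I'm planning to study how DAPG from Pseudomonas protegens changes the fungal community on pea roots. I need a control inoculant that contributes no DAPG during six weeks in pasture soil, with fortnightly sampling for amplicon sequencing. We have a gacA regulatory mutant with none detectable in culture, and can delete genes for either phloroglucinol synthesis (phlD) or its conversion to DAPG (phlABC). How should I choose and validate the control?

**Best answer.** Your control will rest on one interruption, and your readout won't show whether it held. Wherever another source can make up the loss, treatment and control converge and the effect is underestimated. Worm researchers face this when silencing one neuron type leaves odour learning intact, probably because other neurons compensate.

For you, compensation could come from neighbours, roots or soil providing phloroglucinol. A control that converts it would expose the fungi to DAPG as well, and you might announce that the antibiotic barely affects them. Such conversion occurs in culture, although the evidence for it in soil is thin and indirect.

Neither gacA loss, phlD loss nor both together guarantees a DAPG-free inoculant, because the finishing enzymes remain active. Make an in-frame phlA deletion in the same background as your treatment strain. Grow it beside the parent and a phlD mutant on agar with and without 50 µg/mL phloroglucinol, then run HPLC. The fed phlD mutant should produce DAPG, showing that feeding works, while your control should produce none either way. Finally, compare colonisation and measure DAPG around the roots, including uninoculated pots to account for native producers.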